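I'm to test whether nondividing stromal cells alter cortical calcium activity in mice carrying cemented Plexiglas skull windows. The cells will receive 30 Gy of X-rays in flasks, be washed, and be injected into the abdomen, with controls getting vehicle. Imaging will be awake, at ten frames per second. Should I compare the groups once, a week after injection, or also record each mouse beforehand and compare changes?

X-rays, windows and a before-and-after comparison make me ask whether the treatment could change the measuring system itself. An esterase viability assay can miss the drop in cell number caused by dehydroascorbic acid, possibly because activity per cell rises. With cranial irradiation, an implanted window can deteriorate, making the cortex look quieter than it is.

That requires irradiating an animal that wears a window. Here only flasks enter the irradiator, and X-rayed cells don't become radioactive.

I'll take the second option, which accounts for stable differences between mice. I'll implant, allow recovery, record baselines, randomize to cells or vehicle, and compare the changes at one week.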